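A rat that shows no preference for the nicotine lever after initial training has, one would assume, failed to acquire the habit. Yet some such rats take plenty of drug and choose correctly once each dose requires more presses, possibly because accuracy then matters. Dropping them early underestimates acquisition.

Someone suppressing the protein DPP6 in cultured mouse neurons might likewise reject a reagent that barely changes their electrical behaviour after a week. At two weeks its effect can be plain, probably because the neurons have matured. Each verdict mistakes "not yet" for "never".

Exercise.

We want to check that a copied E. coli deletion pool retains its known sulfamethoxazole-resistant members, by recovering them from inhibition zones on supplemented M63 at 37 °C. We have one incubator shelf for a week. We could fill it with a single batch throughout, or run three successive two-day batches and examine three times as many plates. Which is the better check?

Solution. The choice trades observation time for sample size. When the things sought are slow to show themselves, extra samples cannot compensate, because every one is cut off prematurely.

The resistant strains correspond to the late-qualifying rats, and clearing the shelf to dropping them. They need neither a harder task nor maturation, just time to multiply while partly inhibited. Short batches could therefore condemn an intact pool as having lost them.

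Choose the single batch. With sulfonamides, resistant colonies can take about a week, although 48 hours is adequate for other drug classes. Spread about ten million cells per plate, reserve some space for parent-only controls, and draw no conclusion from empty zones on day two. On day seven, sequence colonies from the zones and look for the expected deletions.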